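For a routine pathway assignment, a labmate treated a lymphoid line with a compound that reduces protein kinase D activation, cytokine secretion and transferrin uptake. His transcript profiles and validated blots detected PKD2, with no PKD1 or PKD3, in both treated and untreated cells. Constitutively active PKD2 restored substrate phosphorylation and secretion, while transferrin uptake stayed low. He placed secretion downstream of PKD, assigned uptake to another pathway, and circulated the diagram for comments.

A rescue speaks only for the isoform supplied. When a treatment inhibits several family members, an output that fails to recover may belong to a relative that is still switched off, and individual knockdowns are needed. In this line, though, PKD2 is the only member expressed, even after treatment. Restoring it therefore restores the family, and the recovered phosphorylation and secretion show that the construct works. His diagram can stand as drawn, with reduced transferrin uptake most likely arising through a separate pathway in these cells.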